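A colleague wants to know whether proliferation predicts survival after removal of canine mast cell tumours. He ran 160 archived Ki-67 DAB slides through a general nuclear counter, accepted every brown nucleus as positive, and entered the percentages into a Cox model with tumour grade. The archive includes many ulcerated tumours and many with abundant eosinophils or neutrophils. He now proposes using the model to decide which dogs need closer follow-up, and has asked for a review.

Rescore the slides as strongly positive nuclei per mm², then refit the model before drawing conclusions about follow-up.

The present predictor may mix proliferation with inflammation. Granulocytes frequently acquire faint nonspecific DAB, and reactive stromal cells also label. Because most mast cell tumours cycle slowly, these bystanders can score positive more often than the tumour itself. A quiet but inflamed tumour can then be assigned a high risk. Dividing the existing count by area would carry the same false positives into the model.

1. Annotate each entire tumour, removing ulceration, adnexa, large vessels and lymphoid aggregates.
2. Record inflammatory cells as negligible below 1% of tumour cell numbers, mild at 1–10% and marked above 10%.
3. Read mean DAB from the middle of each nucleus. With 0 darkest on a 0–255 scale, provisionally call values below 70 strong, 70–120 moderate, 120–170 weak and above 170 negative.
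4. Spend most of the effort tuning these boundaries on inflamed slides, blind to outcome. Identifiable granulocytes should miss the strong class while convincing tumour nuclei remain. Check intensities across the archive's protocols and scanners before locking the settings.
5. Divide the strong count by annotated area in mm². Retain the percentage and all class counts, since paler proliferating cells are now omitted.
6. Examine overlays where granulocytes are dense and compare with manual counts. If granulocytes are unstained, expect dilution of the percentage and less benefit from rescoring.
7. Fit the model with strong density and grade, both with and without markedly inflamed tumours. Mark those tumours' scores as unreliable.

An association that disappears without the inflamed cases needs cautious interpretation. Even a stable one is exploratory, as survival evidence for this measure is thin. Do not borrow manual hotspot cutoffs to define risk groups. KIT and Ki-67 double labelling on a subset would show whether the dark nuclei really belong to mast cells.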